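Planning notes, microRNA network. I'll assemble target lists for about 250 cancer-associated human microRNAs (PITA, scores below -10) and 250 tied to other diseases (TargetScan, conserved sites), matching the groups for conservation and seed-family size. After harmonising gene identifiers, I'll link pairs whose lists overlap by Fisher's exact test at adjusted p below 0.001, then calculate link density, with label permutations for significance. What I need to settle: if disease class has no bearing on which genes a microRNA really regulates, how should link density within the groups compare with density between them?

The prediction method changes exactly where the disease class changes: every cancer list comes from PITA and every other list from TargetScan. PITA scores the energetics of binding and site accessibility, whereas the TargetScan lists require conserved seed matches. They select different genes and can produce very different list sizes.

Algorithm choice would be a lesser concern if both groups shared it. Here, two PITA lists will tend to share genes with long UTRs and energetically favourable sites, while two TargetScan lists will share genes with long, well-conserved UTRs. A mixed pair shares fewer of these preferences. Fisher's test treats all background genes as equally likely to be selected, so with hundreds or thousands of targets per list, even modest shared bias can pass an adjusted p of 0.001. Matching conservation and family size does not remove that bias, and neither does harmonising identifiers.

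Even if disease class is irrelevant to real targeting, I should therefore expect higher link density within groups overall than between them. The two within-group densities may also differ considerably, because list size affects the power to detect overlap. I cannot predict the size of the gap from the design alone. Label permutations will probably call it significant, since shuffling disease labels also shuffles algorithm labels. That result could not distinguish disease biology from the source of the lists.

Revised plan: generate targets for all 500 microRNAs with one algorithm, one threshold and one gene background. Collapse seed families so that near-identical lists do not count as independent links, and permute labels within conservation and list-size strata. Then repeat the whole analysis with the second algorithm. Only with a common method should within-group and between-group densities be about equal under the null, and an excess that appears in both separate networks would be worth interpreting.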